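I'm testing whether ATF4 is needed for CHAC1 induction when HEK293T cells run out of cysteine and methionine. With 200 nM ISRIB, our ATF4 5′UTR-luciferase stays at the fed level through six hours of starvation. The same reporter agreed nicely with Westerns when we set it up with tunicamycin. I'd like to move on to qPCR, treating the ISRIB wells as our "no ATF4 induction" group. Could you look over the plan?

Blot for ATF4 in starved cells before giving that group its label. During cysteine/methionine starvation, ISRIB can flatten the reporter while only partly lowering the endogenous protein. Your tunicamycin validation does not cover this condition, and you could mistake CHAC1 expression driven by leftover ATF4 for ATF4 independence.

Set up fed, starved and tunicamycin-treated wells, each with vehicle or ISRIB, and harvest luciferase, protein and RNA together at six hours. Look at the reporter's fold induction first. Starvation tends to induce it weakly, leaving little room to see a remaining response.

For luciferase and blot separately, calculate inhibition as (S − I)/(S − U), where S is starved, I is starved plus ISRIB, and U is fed. Distrust the estimate if S − U is close to replicate noise. Report both values, and describe ATF4 protein from the blot.

Expect a band between the fed and starved levels, although you must measure its size yourself. If tunicamycin induction is blocked, your ISRIB is active, and the group should be labeled "partly reduced ATF4."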